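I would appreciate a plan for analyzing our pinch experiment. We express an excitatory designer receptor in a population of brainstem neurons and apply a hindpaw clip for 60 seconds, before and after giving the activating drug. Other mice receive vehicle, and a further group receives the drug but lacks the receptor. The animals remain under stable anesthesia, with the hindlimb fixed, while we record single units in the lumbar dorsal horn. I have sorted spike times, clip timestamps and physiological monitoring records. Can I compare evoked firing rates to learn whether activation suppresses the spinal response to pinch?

Yes, evoked firing rate suits this question. The clip assay becomes hard to interpret when awake mice are scored only for licking. An intense response can bring so much paw shaking that licking falls, making heightened pain resemble relief. Such experiments need shaking timed as well, and licking followed after release.

Your mice are anesthetized, the limb is fixed, and you are counting spikes. Your measure does not depend on which behavior an animal spends its time performing, so the standard analysis applies.

1. Check that each unit remains well isolated, with a stable waveform before and after dosing. Apply the same exclusion rules to all groups, blind to treatment.
2. Review temperature, breathing and anesthetic records, because drift in the preparation can change firing.
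3. For each trial, calculate the spontaneous rate over a fixed window just before the clip goes on.
4. Calculate evoked rate as spikes during the clip divided by 60 seconds, minus the spontaneous rate. Handle any placement artifacts identically across trials, adjusting the duration if you remove a segment.
5. Subtract each unit's evoked rate before dosing from its evoked rate afterward. Report spontaneous rates too, so that readers can see whether background firing changed.
6. Compare that change between the activated group and both control groups. Vehicle accounts for time and repeated pinching, while mice without the receptor account for effects of the drug itself.
7. Average the units within each mouse, or use a mixed model with units nested within mice. Show firing over time alongside the effect estimate and its confidence interval.

If evoked firing falls more with activation than in either control, conclude that activation suppresses pinch responses in the neurons you sampled. Describe it as a spinal effect under anesthesia, since that is what you measured.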